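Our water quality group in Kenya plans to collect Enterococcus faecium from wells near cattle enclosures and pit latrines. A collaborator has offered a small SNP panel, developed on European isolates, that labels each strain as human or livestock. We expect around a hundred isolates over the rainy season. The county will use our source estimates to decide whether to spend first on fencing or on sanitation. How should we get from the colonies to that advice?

First find out what the panel calls isolates from your own cattle. Lineage markers identify branches of a tree, and a branch associated with livestock in Europe may cover few of the animal strains elsewhere.

This is a known problem in Staphylococcus aureus CC398 in China. Three SNPs correctly recognise the classic livestock lineage, but label a separate, mostly animal clade as human. For your organism and panel it is a risk to check, and it could send the county's money towards the wrong source.

1. Ask your collaborator which branches the SNPs define. If they mark a European livestock clade and call everything else human, record a human result as "outside that clade".

2. Collect isolates of known origin from cattle in several local herds, from other livestock, and from residents, including healthy people without animal contact. Keep antibiotic-susceptible isolates, since selective plates could hide much of a local lineage.

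3. Run the panel on these. Frequent human calls in cattle would mean either a missed animal lineage or real sharing with people, and the panel cannot distinguish the two.

4. Sequence the known-origin isolates and the well isolates. Build a recombination-masked tree with the panel's reference strains and available regional animal and human genomes. Give this step priority in your budget, because it can separate groups that receive the same label.

5. Map host and gene content onto the tree. In Chinese CC398, an incomplete immune evasion cluster together with tet(L) supports livestock association. That rule belongs to S. aureus, so use only genes whose host association you can confirm in local enterococci, and only as support.

6. Classify well isolates by the hosts found in their clade, leaving those in thoroughly mixed clades unassigned.

If the panel agrees with the local tree and hosts, use it for routine monitoring. If it merges cattle and human clades, base the county's advice on the tree.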